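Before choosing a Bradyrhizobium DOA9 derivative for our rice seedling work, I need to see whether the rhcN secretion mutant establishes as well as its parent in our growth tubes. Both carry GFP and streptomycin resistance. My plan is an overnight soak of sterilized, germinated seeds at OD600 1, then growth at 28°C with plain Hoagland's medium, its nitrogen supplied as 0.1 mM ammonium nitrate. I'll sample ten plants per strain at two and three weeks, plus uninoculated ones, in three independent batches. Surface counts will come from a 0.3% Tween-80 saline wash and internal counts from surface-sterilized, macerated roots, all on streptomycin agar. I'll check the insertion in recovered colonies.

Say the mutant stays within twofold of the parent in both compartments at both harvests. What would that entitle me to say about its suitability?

RhcN is the ATPase that powers type III secretion, so the mutant should differ from its parent mainly when that system is in use. In rhizobia, the system is typically induced by plant flavonoids, and these tubes contain no added inducer. The genes might therefore stay largely off on rice, leaving the two strains looking alike.

That would matter if the aim were to establish what type III secretion can do on rice. The decision here is whether the mutant establishes in our tubes, and the test uses the very plants, medium and temperature in question. If the system is silent there, it will be equally silent in the later seedling work. If it is active, the counts show that losing it costs little. The choice of strain is the same either way.

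The measurements suit that decision. The wash and the macerate cover surface and internal populations, uninoculated plants reveal any streptomycin-resistant background, and checking the insertion confirms that the recovered bacteria are still the mutant. A twofold gap is small against the usual plant-to-plant scatter in root counts, and agreement at two harvests across three batches would be convincing.

I could say that the rhcN mutant colonizes the surface and interior of rice roots about as well as its parent, within twofold, at two and three weeks under our conditions. On establishment, it is suitable for our seedling work.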